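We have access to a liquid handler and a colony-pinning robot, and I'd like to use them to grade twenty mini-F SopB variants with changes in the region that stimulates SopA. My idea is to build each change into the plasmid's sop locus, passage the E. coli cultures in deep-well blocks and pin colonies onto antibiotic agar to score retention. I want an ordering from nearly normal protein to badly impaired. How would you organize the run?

Give each variant two sets of wells, one with your planned construct and one with the Sop proteins supplied from a separate plasmid. At the native mini-F locus, SopB variants that stimulate the ATPase poorly raise loss barely or only severalfold, so your ordering would crowd impaired proteins together with good ones. With the separate supply below, they raise loss hundreds of times and spread out in line with their biochemical defects, while wild type stays stable. Putting a constitutive promoter on the mini-F itself does not expose them.

1. Clone each sopAB allele, with its Shine-Dalgarno sequence, under the lac promoter in a low-copy pSC101 vector.
2. Pair each clone with a differently marked mini-F that keeps sopC but lacks sopAB and functional ccdB.
3. Use a host without LacI, such as MC1061, throughout. The clones should give about ten times the native Sop level. A LacI-producing host with lower expression narrows the range over which you can separate variants.
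4. Fill each block with both versions of its variants, wild type in both arrangements and a partition-free control.
5. Pregrow with selection for all plasmids present. Dilute into M9 containing 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine, dropping only the mini-F antibiotic. Start with 37°C.
6. Sample at the outset and at intervals, recording growth and dilutions to count generations. Plate for single colonies on LB, then have the robot replicate them onto agar selective for mini-F.
7. Calculate loss per generation as 1 − (final retaining fraction/initial retaining fraction)^(1/generations).
8. Perform at least three independent runs, and immunoblot SopA to compare expression among the constructs.

Export two columns for each variant. Report the native-locus rate as the stability of the natural plasmid, and sort your twenty proteins by the rate from the two-plasmid wells.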